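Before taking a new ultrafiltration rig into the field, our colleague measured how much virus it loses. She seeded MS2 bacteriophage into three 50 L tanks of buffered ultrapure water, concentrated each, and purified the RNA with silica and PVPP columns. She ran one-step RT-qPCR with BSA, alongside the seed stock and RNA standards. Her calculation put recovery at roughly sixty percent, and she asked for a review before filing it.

Check first what went into the tanks, because that determines whether the reaction mix needs changing. Large volumes of natural or treated water can yield enough humic material to suppress RNA detection even after both columns. BSA may do little in those extracts, and adding T4 gene 32 protein at 25 ng/µL is worth trying.

She used buffered ultrapure water, so the filter had no humic material to concentrate. Her ordinary mix is appropriate, and there is no reason to repeat the work with another protein.

The remaining review is routine. Confirm that the blanks are negative, the readings lie within the standard curve, and the usual RNA spike runs within about two cycles of its water control. Then divide total copies recovered by total copies seeded, accounting for all volumes. If those agree with her figures, she can file the result as recovery from clean water.

When field samples arrive, she should test the additives on spiked extracts herself, since the evidence for their benefit is modest and laboratories disagree.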